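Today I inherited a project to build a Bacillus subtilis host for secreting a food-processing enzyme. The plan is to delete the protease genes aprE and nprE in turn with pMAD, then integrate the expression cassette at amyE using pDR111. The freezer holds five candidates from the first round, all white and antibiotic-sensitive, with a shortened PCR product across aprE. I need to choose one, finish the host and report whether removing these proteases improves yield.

A rushed report could say that removing a protease makes little difference when its gene is still in the cell. A clone can gain a copy elsewhere during pMAD construction, even from a single-copy parent. The short product speaks only for the native site, and the plates only for vector markers. If such a copy were expressed, my enzyme could still be degraded. I will therefore treat these stocks as provisional.

1. I will colony-purify several independent candidates and prepare DNA.
2. I will confirm the junction using primers beyond both homology arms, then check plasmid loss by backbone PCR.
3. Most importantly, I will run PCR with two primers entirely within the deleted part of aprE. They must avoid the arms, the remaining coding ends and anything shared with related proteases. This is the reaction that can find the segment anywhere in the genome.
4. I will include parental DNA, which must amplify, and a no-template tube, which must not. Each candidate extract must also yield an unrelated chromosomal product, or its empty lane could just mean bad DNA.
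5. I will accept candidates with no internal product and sound controls. A band could mean a displaced copy, a mixture or contamination, so I will restreak, extract again and discard anything still positive.
6. I will repeat all this for nprE and reconfirm both deletions in the finished host.
7. After integration at amyE, I will check insert size, backbone absence and the neighboring ldh locus by PCR, because pDR111 integration can remove about 250 base pairs there.

Only then will I measure yield. The evidence for displaced copies is slight, with no known rate, mechanism or proof of expression, so all five candidates may be fine. My records will specify which segments I amplified, since those are all that the internal reactions exclude.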